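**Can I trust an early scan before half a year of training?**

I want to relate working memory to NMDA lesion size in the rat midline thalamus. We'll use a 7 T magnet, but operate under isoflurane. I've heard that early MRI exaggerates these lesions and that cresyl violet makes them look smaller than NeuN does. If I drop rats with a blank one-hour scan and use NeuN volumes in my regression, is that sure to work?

**Best answer**

It's the right starting plan, but don't drop anyone yet. In this target at 7 T, under pentobarbital, one-hour T2 brightness does separate successes from failures. With your anaesthetic and setup, the signal could arrive later, leaving a good lesion looking blank. Not every lab gets the same results with these scans or stains, either.

Scan your first few NMDA and vehicle rats at one and 24 hours. Trace neighbouring NeuN and cresyl violet sections blind, look at disputed areas under high power, and then try your scan cutoff on new rats. If neither time point distinguishes lesioned animals, rely on histology alone.

You heard correctly about size. The bright patch is temporary oedema, averaging some five times the final lesion and varying too much to rescale. Low-power cresyl violet gives around half the NeuN volume, and comes out smaller after months of survival.

So yes, put NeuN in the regression, using summed NeuN-free areas times the distance between sampled sections. Keep every rat until your own screen has passed its check.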